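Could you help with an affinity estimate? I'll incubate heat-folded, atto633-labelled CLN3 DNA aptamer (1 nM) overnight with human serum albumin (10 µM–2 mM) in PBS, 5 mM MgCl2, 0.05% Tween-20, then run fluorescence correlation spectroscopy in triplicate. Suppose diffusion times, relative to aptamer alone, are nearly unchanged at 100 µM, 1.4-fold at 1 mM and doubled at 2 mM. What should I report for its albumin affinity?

Report no detectable albumin binding under these conditions, and do not fit a Kd to this curve. The slowing is about what viscosity alone would produce.

Diffusion time scales with viscosity as well as molecular size. Albumin at 1 mM is about 66 g/L, and at 2 mM about 133 g/L. Such solutions are roughly 1.3 to 1.4 times and twice as viscous as buffer, whereas 100 µM adds only a few percent. A completely unbound aptamer would therefore give essentially all three of your values, and the buffer-only reference does not correct for this.

The unchanged signal at 100 µM argues against a Kd near or below that concentration, assuming binding would measurably slow the aptamer. Very weak, millimolar binding remains possible, but these data provide no evidence for it.

To tighten the limit, measure a similarly sized, non-binding labelled tracer in the same albumin series and divide the aptamer's fold change by the tracer's. Only slowing that remains after this correction should be fitted as binding.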